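Test the reference strain of Gardnerella vaginalis and you might announce that this bacterium cannot make formate. You would be describing one oddity. Its relatives secrete formate, while the reference probably fails because its enzyme is truncated.

Now take hamster cells, used as negative controls for particles targeting a human receptor. You might dismiss their faint signal as stickiness, but the targeting antibody probably recognises the hamster's own receptor as well. One standard has less than we assumed, and the other more.

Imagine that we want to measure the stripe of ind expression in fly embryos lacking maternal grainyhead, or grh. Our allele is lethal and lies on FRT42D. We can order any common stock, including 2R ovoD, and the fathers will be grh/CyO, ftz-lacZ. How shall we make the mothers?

Whatever we order, we inherit its whole history, and its quirks will look like our results. The ovoD chromosome resembles the bacterium more than the hamster cells: something seems to be missing, so there is no background to subtract. It is lethal over grh, probably because the insertion breaks that gene. We would lose our mothers and blame our allele.

So put the allele over FRT42D ubi-GFP, with hsFLP, and heat-shock the larvae at 37°C for an hour or two on two successive days. Mate the females and hand-pick their GFP-negative embryos. Then count lacZ stripes, which can fail without maternal grh. Unless about half stain, validate another marker before calling any embryo a zygotic null.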